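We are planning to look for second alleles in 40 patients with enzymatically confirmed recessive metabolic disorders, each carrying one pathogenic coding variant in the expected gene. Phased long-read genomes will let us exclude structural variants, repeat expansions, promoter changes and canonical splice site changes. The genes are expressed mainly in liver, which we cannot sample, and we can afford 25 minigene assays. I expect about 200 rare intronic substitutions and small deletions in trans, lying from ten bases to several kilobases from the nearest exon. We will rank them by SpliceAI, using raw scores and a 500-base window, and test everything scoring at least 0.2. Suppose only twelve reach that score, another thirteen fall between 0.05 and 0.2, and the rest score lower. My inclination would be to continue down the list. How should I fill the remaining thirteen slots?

Your twelve strongest candidates can explain at most twelve patients, leaving at least 28 with a confirmed enzyme defect and a missing allele. With the other major variant classes excluded and only about five candidates per person, many true alleles probably score below 0.2. The remaining slots are worth using.

Phasing has already removed variants on the wrong chromosome. Raw scores avoid masking potentially useful changes, and the wide window should capture both ends of most pseudoexons, so I would not expect much from adjusting the settings. The harder question is whether a low score means the same thing everywhere in an intron.

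It probably does not. SpliceAI is strongest when a variant creates or destroys a recognizable splice site, and less dependable for degenerate signals such as branchpoints and splicing enhancers. Your list reaches to within ten bases of exons, so it can include polypyrimidine tracts and branchpoints, the latter usually lying about 18 to 44 bases before the acceptor. Losing a branch adenosine, or deleting bases between it and the acceptor, can disrupt splicing despite a tiny score. Deep enhancer changes can be missed too, but they are scattered across kilobases, whereas this short region can be singled out by position.

If you simply continue down the list, you could spend an assay on a distant variant scoring 0.08 while leaving a destroyed branchpoint at 0.02 untested. That patient would remain unsolved, with no liver RNA to reveal the omission, and your results would understate the very mechanisms the predictor handles poorly.

I would fill the slots from patients who have no candidate among the first twelve. Inspect their variants about 10 to 60 bases upstream of acceptors, regardless of score, using a dedicated branchpoint predictor. Give first place to convincing branchpoint or tract disruptions, then use whatever slots remain for the 0.05 to 0.2 group. I cannot tell whether that will displace one candidate or several, but I am fairly confident it improves your odds for the same 25 assays.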